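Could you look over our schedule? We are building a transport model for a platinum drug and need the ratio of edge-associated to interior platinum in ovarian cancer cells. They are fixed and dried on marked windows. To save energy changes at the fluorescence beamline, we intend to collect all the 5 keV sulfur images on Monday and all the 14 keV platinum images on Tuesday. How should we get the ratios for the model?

Each ratio comes from laying a boundary measured in one exposure over platinum measured in another, which assumes that the cell kept its shape. A 5 keV scan can shrink a cell despite fixation and drying. Tuesday's edge platinum could then land within Monday's boundary, and your model would overestimate inward transport. The window marks correct only drift.

**Exchange the two days, so that every platinum image is finished before any sulfur imaging begins.** Photograph the cells beforehand, tune focus and dwell on spares, and save full spectra. Keep the sulfur dwell as brief as a clear boundary permits, because contraction can happen within that scan too.

Then fit the spectra, align on the marks, and check each sulfur boundary against zinc from the platinum scan. Where they are more than about a beam width apart, draw your mask from zinc or the original photograph. Sum the platinum in the edge and interior regions, and divide the first by the second.

Not every lab sees shrinkage, so rephotograph and measure your cells before fitting the model.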